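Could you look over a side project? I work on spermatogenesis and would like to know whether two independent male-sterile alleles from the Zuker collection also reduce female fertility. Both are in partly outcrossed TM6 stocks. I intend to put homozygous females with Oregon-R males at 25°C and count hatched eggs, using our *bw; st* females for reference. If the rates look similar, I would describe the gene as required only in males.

Matching *bw; st* would not establish normal female fertility. That parent can lose around half its eggs, probably at or before the first mitosis, while partly outcrossed TM6 heterozygotes lose under a fifth.

Add heterozygous sisters, also mated to Oregon-R. For each genotype, score 300 to 400 eggs from several lays after 48 hours, and look at the two controls first. If both hatch well, keep your planned comparison.

If the parent is low, fix 150 or more eggs per cross at 50 and 90 minutes. Stain nuclei with DAPI and label sperm tails to spot unfertilized eggs. Stage as 1 + log2(nuclei) up to cycle 8, and by peripheral nuclei afterward. Compare genotypes twice, first with everything and then with only eggs past cycle 1, giving both results and the proportions omitted. The second comparison reveals later delays, but neither captures earlier defects nor measures the mutation's share of unhatched eggs.

If the controls align and both alleles lag, proceed to transgenic rescue. If the comparison stays unresolved, outcross and retest before writing "male-specific."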